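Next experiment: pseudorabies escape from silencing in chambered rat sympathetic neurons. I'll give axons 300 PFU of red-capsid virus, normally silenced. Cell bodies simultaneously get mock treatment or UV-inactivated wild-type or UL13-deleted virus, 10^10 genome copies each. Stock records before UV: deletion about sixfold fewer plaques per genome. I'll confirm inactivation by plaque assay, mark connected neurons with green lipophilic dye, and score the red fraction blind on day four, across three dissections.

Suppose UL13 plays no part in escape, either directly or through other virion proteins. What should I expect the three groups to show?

A low axonal dose delivers genomes to the nucleus with too little accompanying tegument to start productive infection. UV-inactivated virus applied to the cell bodies cannot replicate, but can still enter and supply the tegument proteins that allow those genomes to escape silencing. The relevant dose is therefore the amount of protein delivered.

The main concern is that equal genome copies might not give equal delivery, since the deletion stock makes sixfold fewer plaques per genome. A plaque, however, requires entry, replication, assembly and spread, and only entry is needed from these particles. Any deficit in the later steps is irrelevant after UV treatment. Even if the entire difference reflected failed entry, it would matter only if the dose were near the threshold for escape. Assuming roughly ten thousand neurons, 10^10 genomes is about a million per cell. At a rough 1,000 to 10,000 genomes per plaque, wild type supplies 100 to 1,000 former infectious units per neuron, and the deletion about 15 to 170. Both are high multiplicities, so a sixfold gap is unlikely to change a day-four endpoint much. Matching by plaques would instead give the deletion group six times as many particles.

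Another possibility is that surviving virus in such a large inoculum drives the outcome. The plaque check addresses this, and red signal must come from the reporter genome. Spread among cell bodies after escape may amplify the red fraction, but should do so similarly in both treated groups.

Under the stated assumption, mock-treated cultures should show few or no red cells among the green, connected neurons. Both UV-treated groups should show clear escape, with high and broadly similar red fractions on day four. The difference in plaques per genome is unlikely to make the deletion group resemble mock.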